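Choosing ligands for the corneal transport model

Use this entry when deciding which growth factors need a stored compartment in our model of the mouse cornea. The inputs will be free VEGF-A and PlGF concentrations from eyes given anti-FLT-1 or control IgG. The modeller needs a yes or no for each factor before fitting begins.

1. Leave flat ligands undecided. Anti-FLT-1 reduces VEGF-A signal on preloaded mouse FLT-1-Fc plates, yet PlGF-2 signal persists, whether receptor-bound or merely stuck.
2. Preload receptor-Fc and identically blocked Fc-only wells with each ligand, then add tissue-level antibody or isotype, keeping ligand constant. This order tests release.
3. Wash, read and subtract Fc-only signal to discount sticking. Require clear net signal with isotype.
4. If antibody removes most of it, let a tissue rise justify a compartment.
5. If removal is weak, try receptor depletion or measure complexes before omitting that compartment, since a pool could remain hidden.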